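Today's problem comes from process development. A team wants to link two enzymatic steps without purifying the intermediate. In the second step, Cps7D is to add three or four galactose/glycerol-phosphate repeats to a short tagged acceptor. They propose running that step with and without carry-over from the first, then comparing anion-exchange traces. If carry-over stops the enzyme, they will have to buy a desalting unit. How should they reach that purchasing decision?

They should reach it from a gel. You might reason that more phosphates mean later elution, so that a stationary peak means inhibition. But follow one repeat as it is built. Galactose goes on, and the peak moves earlier. Glycerol-phosphate goes on, and it moves roughly back. On CarboPac PA100 with NaCl at pH 8, several repeats add up to hardly any shift, and under other conditions a stationary peak is inconclusive. The team could buy equipment to cure an inhibition that does not exist. Their column is suited to single transfers and longer polymers.

So have them run each condition with and without acceptor, because untagged polymer made from scratch also stains. They start by mixing 10 µl of sample with 10 µl of 2 M sucrose, run a 25% polyacrylamide gel with unreacted acceptor alongside, and stain with Alcian blue/silver. They compare acceptor-dependent products, without counting repeats. They should buy the unit only if those products are clear in the clean reaction and lost or much weaker with carry-over.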